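Anyone studying muscle by X-ray scattering would expect tough collagen to withstand resin embedding better than the delicate filament lattice. Yet in Technovit 9100 it is collagen's peaks that can vanish, while the lattice's persist at reduced spacings. The reason is unknown. I take from this that intuition is a poor guide to which signals a treatment will spare.

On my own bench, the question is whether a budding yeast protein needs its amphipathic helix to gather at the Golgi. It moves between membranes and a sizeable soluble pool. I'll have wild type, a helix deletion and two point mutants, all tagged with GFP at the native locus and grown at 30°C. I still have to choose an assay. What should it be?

Immunofluorescence would ask me to trust that bound and soluble molecules come through fixation, wall digestion and permeabilization in their original proportions. That is the same kind of bet as trusting collagen in resin, with different chemistry. In mammalian cells, a mutant with little targeting left can appear normal, probably through extraction of its soluble pool, while equally poor mutants appear diffuse. Real targeting can also be lost in processing. So the helix could look either falsely optional or falsely essential. Labs disagree even there, and for yeast I have only grounds to check.

I'll base the decision on live confocal images at 30°C, with a separate red Golgi marker supplying the masks under one thresholding rule. For 20–30 cells per strain, from independent cultures, I'll subtract background and divide Golgi GFP by whole-cell GFP. Wild type's share may itself be small, so free GFP will set the floor. A fixed aliquot of every strain should show whether processing distorts the comparison.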